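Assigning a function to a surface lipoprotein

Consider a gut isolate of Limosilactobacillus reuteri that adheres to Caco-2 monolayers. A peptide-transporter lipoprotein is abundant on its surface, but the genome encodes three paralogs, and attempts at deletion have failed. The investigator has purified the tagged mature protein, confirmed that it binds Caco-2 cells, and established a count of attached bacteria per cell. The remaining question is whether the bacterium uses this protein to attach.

Simply adding the protein and looking for reduced attachment can mislead. If it reattaches to bacteria, it can bridge them to the monolayer. Adhesion may rise tenfold or more, and higher doses can worsen the problem. The competitor must therefore be validated first.

1. Measure binding to intact bacteria and to host cells separately by flow cytometry, including antibody-only controls.
2. If both bind, use a predicted structure to isolate the ligand-binding domain. Begin by deleting the N-terminal region, since removing the signal peptide may not suffice.
3. Adjust the boundaries until host binding persists and bacterial binding is at background.
4. Add fragment, full-length protein or irrelevant protein to parallel wells with bacteria for one hour. Use 0.1–10 µg/ml, going higher if the fragment has not saturated the cells.
5. Divide bacteria per cell by the irrelevant-protein value to obtain R. Percent inhibition is 100 × (1 − R).

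An R below one for the fragment and above one for the full-length protein supports an attachment role masked by bridging. Enhancement alone does not establish native use, and inhibition may involve sites shared with paralogs.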